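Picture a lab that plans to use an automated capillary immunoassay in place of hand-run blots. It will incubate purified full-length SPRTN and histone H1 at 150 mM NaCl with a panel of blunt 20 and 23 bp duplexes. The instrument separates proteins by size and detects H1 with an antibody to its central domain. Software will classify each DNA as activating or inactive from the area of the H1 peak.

That software could label a real activator inactive. Duplexes like these make SPRTN snip roughly 2 kDa from H1's labelled C-terminus, and your antibody follows the big piece left behind. That piece might share the intact peak, though this remains to be tested. So before you accept a negative, look for the little piece. Digest H1 carrying Cy5 at its C-terminal tip and run a peptide-retaining gel, trying Tris-Tricine first. Keep the front on and scan everything before staining. If peptide accumulates above no-DNA and inactive-enzyme controls, call that DNA an activator.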